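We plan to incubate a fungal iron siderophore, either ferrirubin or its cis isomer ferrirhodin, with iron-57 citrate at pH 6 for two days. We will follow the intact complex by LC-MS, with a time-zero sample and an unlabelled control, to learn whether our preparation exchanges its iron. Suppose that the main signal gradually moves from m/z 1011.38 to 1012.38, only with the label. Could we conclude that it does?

Your signal could belong to either of two isomers, and even fragmenting it would not tell you which, because their iron complexes break similarly. That defeats anyone trying to name the side-chain geometry, who needs to fragment the iron-free ligand.

For the ambiguity to mislead you, though, the two isomers would have to imply different answers to your question. They have the same formula, and each gains one dalton when iron-57 replaces iron-56. Whichever you have, the shift means the same thing. The time-zero sample accounts for exchange during analysis, and the control accounts for changes unrelated to the label.

So yes, you could conclude that your preparation exchanges iron. Measure the intact complex as planned, with the usual correction for natural isotope abundance.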